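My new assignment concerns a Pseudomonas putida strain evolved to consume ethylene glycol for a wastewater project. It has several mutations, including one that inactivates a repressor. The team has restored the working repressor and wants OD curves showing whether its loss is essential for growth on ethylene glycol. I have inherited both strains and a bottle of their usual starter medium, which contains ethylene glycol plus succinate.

If I rush this, I could call the repressor loss unnecessary when my cells have simply lost it again. Countless mutations can break a gene. In that starter, any such mutant gains a second food supply, especially once succinate runs out. Rinsing the cells will remove the medium and leave me the mutants.

So the bottle is what has to change. I need plates and starters without ethylene glycol, and I will try succinate alone and glucose alone. I do not know that either is neutral here. I will compare them and choose the one that grows both strains, leaves the parent able to use ethylene glycol, and yields the fewest escapes.

I will pick about eight verified colonies into separate tubes, passage as little as possible, wash three times without carbon, and inoculate at OD600 0.01. Succinate-supplemented wells will show whether the cells are alive. Each culture gets its own curve for five days or more.

Wherever a revertant grows, I will sequence the whole repressor gene, then retest and sequence the genome if it is intact.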